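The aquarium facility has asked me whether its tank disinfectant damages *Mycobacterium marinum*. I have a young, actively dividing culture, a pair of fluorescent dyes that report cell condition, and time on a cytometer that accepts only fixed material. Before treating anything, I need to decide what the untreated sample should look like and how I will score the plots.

The violet signal will come from esterases cleaving calcein violet-AM, and the strong green signal from Sytox reaching DNA through broken membranes. Intact cells may still glow faintly green. If I drew crosshairs against unstained bacteria, I could count that glow as injury before adding any disinfectant.

I am tempted to settle for 65% live, given the lipid-rich wall and the fixative. Yet growing *M. tuberculosis*, stained and then fixed, should give 90–95% calcein-only with very few Sytox-only cells. I will start from that expectation, although I cannot assume it holds for a clumpy species that prefers cooler incubation.

My unstained tube will mark where calcein positivity begins. I will then draw the live region wide enough in green to contain the full healthy, dual-stained population, and circle stained, heat-killed cells as dead. Single-dye tubes will reveal spillover, and mixtures running from no killed cells to all killed cells in quarter steps will test the transfer to this species.

A poor baseline sends me back to the gates and the flask's age first. Any claim of disinfection will also need plating.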